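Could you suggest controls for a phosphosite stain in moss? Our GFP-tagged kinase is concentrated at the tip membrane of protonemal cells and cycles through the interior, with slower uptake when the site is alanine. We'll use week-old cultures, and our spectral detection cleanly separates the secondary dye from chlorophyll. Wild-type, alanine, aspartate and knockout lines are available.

Chlorophyll would be most people's concern, but your detection already separates it.

What matters more is that the modification seems linked to movement. A label attached at the exit may never build up in the compartment being vacated. Here that compartment is the tip membrane, so demanding signal there could make you reject a working stain.

I suspect, without evidence from moss, that wild type will be blank at its brightest point, with the phosphorylated kinase existing briefly inside. Test whether brefeldin A traps the GFP internally, borrowing 10 µM for 30 minutes from roots as a starting point. If so, stain treated and untreated cells. A real pool should appear with the tag, and be missing from treated alanine cells and knockouts lacking any cross-reacting relatives.

Don't assume that the aspartate line is negative. Blot it against wild-type, dephosphorylated and alanine protein. If recognised, its epitope is beyond the reach of phosphatases, so try it as the positive control for detection at the tip.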